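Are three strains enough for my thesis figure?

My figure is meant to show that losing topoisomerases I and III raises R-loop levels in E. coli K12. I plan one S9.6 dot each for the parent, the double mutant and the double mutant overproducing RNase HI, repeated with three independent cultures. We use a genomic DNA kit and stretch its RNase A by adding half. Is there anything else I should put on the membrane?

Digest the DNA from all three strains with RNase III before you spot it. With half-dose RNase A, double-stranded RNA can remain in kit preparations, and the antibody lights it up. The unrescued double mutant is especially affected. You could therefore get a dark mutant dot and a pale rescued dot in every replicate without having shown that the difference is hybrid.

Make two dots per culture. Start each from 300 ng of DNA in RNase III buffer plus 2 U of RNase III, and include 0.8 μg of RNase HI in just one. Leave them at 37°C for 3 hours, extract with phenol/chloroform, precipitate with ethanol, and apply equal amounts to the same membrane. These are recommended amounts rather than the winner of any comparison.

The signal lost on adding RNase HI is your hybrid measurement, and whatever withstands both enzymes is excluded. Genuine hybrids do remain in this mutant after RNase III, and overproduction reduces them. Show both rows of dots in your thesis and graph the difference between them.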